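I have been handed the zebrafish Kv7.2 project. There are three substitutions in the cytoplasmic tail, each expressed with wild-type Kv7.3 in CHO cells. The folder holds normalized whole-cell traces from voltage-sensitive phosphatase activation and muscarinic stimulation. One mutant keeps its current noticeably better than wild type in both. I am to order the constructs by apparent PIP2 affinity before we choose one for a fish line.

A quick ranking would put the persistent mutant at the top when it might belong at the bottom. If it exchanges PIP2 slowly in both directions, it could withstand both treatments while needing more lipid to open. My two assays share that weakness.

I need the amplitudes that normalization removed. I will express each construct with and without the PIP2-synthesizing kinase PIP5K, holding channel DNA and subunit ratios fixed, and measure pA/pF at a saturating voltage, around +40 mV. Then I will calculate F = mean density with PIP5K / mean density without it, bootstrap the differences and leave unresolved pairs tied.

If that mutant starts low, reaches the surface normally and rises to the zebrafish wild-type level with PIP5K, its larger F points to lower apparent affinity. If rescue is partial, I will list it separately. Decay and recovery half-times get their own columns as kinetic properties.

Evidence for such reversals is narrow and may not carry over to fish, so I will check our choice with diC8-PIP2 curves in excised patches.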